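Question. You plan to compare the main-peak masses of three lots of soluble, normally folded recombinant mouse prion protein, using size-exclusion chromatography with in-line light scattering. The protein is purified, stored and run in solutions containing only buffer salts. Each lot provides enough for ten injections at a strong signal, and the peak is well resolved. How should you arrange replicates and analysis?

Model answer. Running short of material is unlikely with ten injections available per lot. What matters is whether the detector sees only the intended particle, because anything travelling with it biases every replicate alike.

That can happen with detergent-treated brain prions. Large late-disease multimers can emerge near BSA, apparently released from the matrix by micelles whose scattering then supports a falsely small mass. Since labs disagree, and early-infection material can be truly small, one should check those samples by sedimentation.

This deception needs micelles, and these lots have never met detergent. Even if the protein were delayed on the column, its scattering mass would not depend on elution time. I would therefore proceed normally, verifying the detectors with a standard and injecting each lot three times in interleaved order. I would calculate mass across each main peak and report the mean and spread per lot, treating injections as technical replicates.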